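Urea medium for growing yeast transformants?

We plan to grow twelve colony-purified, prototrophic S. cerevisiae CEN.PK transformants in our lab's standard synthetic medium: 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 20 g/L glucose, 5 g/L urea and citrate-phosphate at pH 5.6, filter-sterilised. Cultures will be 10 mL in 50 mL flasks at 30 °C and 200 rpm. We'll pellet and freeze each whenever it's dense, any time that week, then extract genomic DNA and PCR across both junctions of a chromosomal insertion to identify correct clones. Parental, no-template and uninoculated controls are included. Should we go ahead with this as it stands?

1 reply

The main question is whether these cells can use urea as their only nitrogen source. Many organisms need a nickel-dependent urease, which would be a concern in a defined medium without added nickel. S. cerevisiae instead uses urea amidolyase, which needs biotin, and your yeast nitrogen base supplies that. Prototrophic CEN.PK needs no amino acid supplements, and 5 g/L urea provides ample nitrogen for 20 g/L glucose.

Next is how the medium holds up over a week. Urea decomposes on heating, but you filter-sterilise it, and breakdown at 30 °C and pH 5.6 is slow. Its assimilation also avoids much of the acidification seen with ammonium sulfate, and you have a buffer anyway. Citrate binds some metals, but this is your established recipe and you only need enough growth to make a pellet. The flask volume and shaking are adequate for that.

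The loose harvest time would matter if you were comparing expression, metabolites or growth rates, because the cultures will be in different physiological states. A chromosomal junction is the same sequence in all of them. Stationary cells have tougher walls and can give somewhat less DNA, particularly with enzymatic lysis, but a dense 10 mL culture contains vastly more template than PCR requires. Freezing the pellets is fine for this use.

Finally, there is no selection in the medium. That could cost you a plasmid, but an ordinary integrated insertion should be stable over one outgrowth. Colony purification has already dealt with mixed clones and most leftover transforming DNA. Amplifying across both junctions tests for integration at the intended site, while the parental and no-template reactions would expose misleading bands and the uninoculated flask covers contaminated medium.

Yes, go ahead as it stands. I am very confident that neither the urea nor the flexible harvesting will interfere with identifying the correct clones, and I would not add anything to the plan you have described.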